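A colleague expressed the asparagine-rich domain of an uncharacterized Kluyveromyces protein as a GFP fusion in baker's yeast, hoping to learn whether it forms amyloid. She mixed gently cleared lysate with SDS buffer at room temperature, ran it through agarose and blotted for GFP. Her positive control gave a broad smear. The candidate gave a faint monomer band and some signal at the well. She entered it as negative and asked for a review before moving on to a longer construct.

The signal at the well deserves attention, because it may be amyloid that never entered the gel. Some unfamiliar prion domains produce a smear only after boiling in SDS, possibly because heat breaks huge assemblies into smaller polymers. An unheated lane cannot exclude this.

She should divide fresh lysate in buffer containing 1% SDS and 50 mM DTT, then boil half for 7 minutes while the rest stays on the bench. The halves belong in neighboring lanes, with soluble and heat-sensitive amyloid controls, and the transfer should again include the wells.

A polymer smear in either half counts as evidence of amyloid, with no requirement that it collapse to monomer. The amyloid control does have to collapse, to show that heating was adequate. If the candidate smears, she should look in cells for assemblies that stain with thioflavin T and resist hexanediol.

Entry only after boiling is documented for one Sup35 ortholog, and its frequency is unknown, so her entry should read "unresolved" until the repeat. The longer construct needs its own pair of lanes, since length can change the behavior.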